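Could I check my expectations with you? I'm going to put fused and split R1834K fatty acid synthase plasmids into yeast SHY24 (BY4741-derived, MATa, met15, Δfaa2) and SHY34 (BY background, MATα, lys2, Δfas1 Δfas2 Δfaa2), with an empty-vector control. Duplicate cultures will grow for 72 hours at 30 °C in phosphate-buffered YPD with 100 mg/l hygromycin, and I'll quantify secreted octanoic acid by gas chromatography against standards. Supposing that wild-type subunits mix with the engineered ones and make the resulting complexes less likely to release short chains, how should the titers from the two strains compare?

SHY24 still makes wild-type Fas1 and Fas2, so on your assumption its engineered subunits will enter mixed complexes that release fewer short chains. SHY34 can assemble only engineered complexes, and both strains lack Faa2, which limits octanoate breakdown.

If you reached a wrong conclusion with good standards and a clean vector control, the likeliest blind spot would be strain background, since an empty vector says little about capacity to produce. These are closely related BY strains, however, and YPD supplies methionine and lysine. Mating type and those markers might shift growth or titer modestly, but are unlikely to reverse the effect of having a full wild-type FAS complement.

SHY34 also depends on the engineered enzyme for its membrane lipids, so poor growth could mask better production per cell. R1834K still makes long chains, though, and 72 hours allows time to catch up. Recording final OD will show whether this matters. Empty-vector SHY34 should not grow appreciably without added fatty acids, so SHY24 will provide your useful baseline.

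I would expect higher octanoic acid titers in SHY34 than in SHY24 for both constructs, with little from the empty vector. The gap may be smaller for the fused enzyme if tethering its subunits reduces mixing with the wild type. That result would fit your model, although it would not by itself distinguish mixing from competition for substrates by intact wild-type FAS.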